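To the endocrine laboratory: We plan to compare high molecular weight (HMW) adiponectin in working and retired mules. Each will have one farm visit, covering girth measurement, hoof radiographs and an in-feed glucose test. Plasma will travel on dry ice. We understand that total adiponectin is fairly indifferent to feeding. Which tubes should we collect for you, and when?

Thank you for asking early. Your information about feeding describes all forms of the hormone added together, whereas you want just one. Adding things together shrinks a change confined to one of them, and can erase it if another goes the opposite way. Seedlings moved onto the herbicide fluridone, for instance, branch more on old root and less on new root, so a count of all branches can suggest that nothing happened.

Your HMW fraction could likewise shift beneath a level total. If one group of mules responded more to glucose, post-test tubes would show a difference that you might attribute to workload.

In horses and ponies, HMW adiponectin climbs by about a fifth to a half within two hours of the test meal, for unknown reasons, with no evident change in the total. We can only suspect this in mules, but would plan for it.

Please remove hay and concentrates at least three hours beforehand. Take blood for HMW adiponectin, insulin and glucose just before offering the meal, and a second tube at two hours for insulin and glucose. We can assay HMW in both to check for a rise in mules, but compare your groups on the first tube alone.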